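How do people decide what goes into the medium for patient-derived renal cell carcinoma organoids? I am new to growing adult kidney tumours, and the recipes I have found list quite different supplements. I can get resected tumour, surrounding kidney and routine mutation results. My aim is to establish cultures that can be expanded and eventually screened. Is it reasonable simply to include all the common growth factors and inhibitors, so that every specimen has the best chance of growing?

Including everything may give you plenty of organoids of the wrong kind. Resections carry normal epithelium that can outgrow the cancer, and that epithelium benefits from R-spondin1 and A83-01. Adult renal carcinomas generally need neither, but do need EGF. Mutation results would steer you the opposite way, because VHL loss suggests self-sufficiency for EGFR ligands, and unmutated Wnt and TGF-β pathways suggest a need for both supplements.

**Begin with a lean recipe.** Add B27, N-acetylcysteine (1.25 mM), nicotinamide (10 mM), SB202190 (10 µM) and EGF (50 ng/mL) to Advanced DMEM/F12, treating these amounts as starting points. Exclude R-spondin1, A83-01, noggin and FGF10 from day one. Use Y-27632 (10 µM) while dissociating and through day seven. Each 40 µL dome should hold roughly 20,000 cells in more than 75% Matrigel. Plan on a 1:2 or 1:3 split every two to three weeks.

**Let both tissues settle the details.** Set up a medium with everything in it, along with variants that each leave out one supplement. Grow several tumours and the surrounding kidney separately in every variant, starting from identical cell numbers. Two weeks later, calculate this for each sample:

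Ratio = organoids without the supplement ÷ organoids with everything.

A tumour ratio close to one means the supplement can go. A low normal ratio beside it means that its removal should also favour the cancer, which is why the normal tissue is essential. Record appearance too, because cystic change can leave counts unaltered. Then try all your omissions at once over several passages to expose any redundancy.

**Verify before screening.** Match histology, mutations and copy number to the source tumour. In clear cell cases, watch for weakening 3p loss or a shrinking VHL mutant fraction, since it is uncertain how much overgrowth the lean recipe prevents. The occasional tumour grows without EGF, uncommon subtypes need retesting, and childhood tumours may behave differently.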